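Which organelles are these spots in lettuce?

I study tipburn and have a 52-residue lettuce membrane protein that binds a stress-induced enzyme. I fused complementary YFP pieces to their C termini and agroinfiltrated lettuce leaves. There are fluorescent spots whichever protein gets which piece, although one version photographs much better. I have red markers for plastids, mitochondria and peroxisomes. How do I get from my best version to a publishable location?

Keep both versions, because they may be showing you different organelles. At roughly 18 kDa for nYFP and 9 kDa for cYFP, each piece outweighs your protein. Either can block a targeting signal while leaving plenty of fluorescence elsewhere, so neither brightness nor tag size identifies the faithful version.

1. Most importantly, infiltrate each version with each marker and compare them side by side. That makes six mixes, plus negative and single-fluorophore controls.

2. Begin with the three strains at OD600 0.1 apiece and view live tissue after three days. Then vary the density, since higher expression can add compartments or cause aggregates. You will need to find the working range for your constructs in lettuce.

3. Analyze the versions separately over three experiments. Calculate Pearson and thresholded Manders coefficients for about ten regions, with Costes randomization for significance. Use movies to check that spots keep moving with the marker. In line profiles, YFP reaching beyond an internal marker suggests the outer membrane.

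4. Repeat with N-terminal tags, especially on the small protein. Look for basic residues next to its transmembrane segment, as these may direct targeting. Bring in ER and Golgi markers for unexplained signal.

5. Express each protein alone with an intact fluorescent protein. A location seen only with the partner suggests recruitment, but reassembled YFP is effectively irreversible and can trap complexes.

6. Report any disagreement between configurations. Delete or mutate the suspected signal while tagging the opposite end. If the same compartment disappears, that supports masking by the tag. Seek confirmation with untagged protein, for instance by immunolocalization, and never exclude an organelle from one configuration.

The evidence behind this precaution is narrow, and how often compartments get missed is unknown. These comparisons will help you see whether your pair is affected.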